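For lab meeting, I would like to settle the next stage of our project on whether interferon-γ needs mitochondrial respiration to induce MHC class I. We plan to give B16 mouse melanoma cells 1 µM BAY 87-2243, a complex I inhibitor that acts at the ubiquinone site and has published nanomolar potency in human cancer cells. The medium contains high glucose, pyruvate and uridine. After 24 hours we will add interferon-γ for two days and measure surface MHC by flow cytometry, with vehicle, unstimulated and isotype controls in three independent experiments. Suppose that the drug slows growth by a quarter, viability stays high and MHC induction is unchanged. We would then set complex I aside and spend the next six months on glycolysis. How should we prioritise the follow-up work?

Before we rank glycolysis experiments, let's see what that negative result would support. Could the MHC assay simply have failed? The vehicle and unstimulated controls would show induction, and high viability makes selection of a few survivors unlikely. Could the medium hide a dependence? Pyruvate and uridine let cells grow without respiration, so we would be testing whether it is needed when those nutrients are supplied. That narrows the claim, but it is a reasonable question to ask.

What I can't find is evidence that respiration actually stopped. A micromolar dose sounds generous, but the nanomolar potency comes from human cells, and B16 is a mouse line. From general pharmacology, inhibitors at the ubiquinone site can differ considerably in potency between species, and that pocket is partly built from mitochondrially encoded subunits that vary among mammals. I don't know that B16 resists this compound, but we can't assume the human margin carries over, or that inhibition lasts three days.

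Doesn't the slower growth show that it worked? In this medium, a quarter less growth could reflect complete inhibition, partial inhibition or an unrelated drug effect. So unchanged MHC could mean either that complex I is dispensable or that plenty of its activity remained. Repeating the experiment three times won't separate those, and six months depends on the distinction.

I would first measure oxygen consumption in B16 cells treated exactly as planned, at interferon addition and at harvest. Adding rotenone and then antimycin A during the measurement will show how much complex I activity and total mitochondrial respiration remain. If the drug has already brought consumption close to that floor, the negative result is convincing. If it hasn't, we repeat the MHC experiment with rotenone or piericidin A at a dose verified to do so.

That week or two of work gets priority. We move to glycolysis only if MHC induction survives a measured respiratory block, and until then complex I stays on the table.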